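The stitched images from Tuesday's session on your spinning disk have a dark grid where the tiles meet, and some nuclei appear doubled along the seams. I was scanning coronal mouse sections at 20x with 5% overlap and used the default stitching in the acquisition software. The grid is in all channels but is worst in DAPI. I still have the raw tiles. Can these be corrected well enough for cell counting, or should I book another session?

Yes, the raw tiles should be good enough. The grid comes from uneven illumination, usually worst at 405 nm, and the doubled nuclei from misregistration.

- Flat-field each channel separately with BaSiC in Fiji, using all tiles acquired with the same settings.
- Restitch with Grid/Collection Stitching, starting from stage coordinates or 5% overlap, with "Compute overlap" and linear blending. Use the same positions for every channel.
- Check that seam nuclei are single and that cell density is similar at tile edges and centers.

If the overlap is too narrow to register, count on individual corrected tiles, excluding the margins and normalizing to the area counted. Rebook only if edge nuclei remain too noisy to detect, and then use 10 to 15% overlap and collect flat-field references.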